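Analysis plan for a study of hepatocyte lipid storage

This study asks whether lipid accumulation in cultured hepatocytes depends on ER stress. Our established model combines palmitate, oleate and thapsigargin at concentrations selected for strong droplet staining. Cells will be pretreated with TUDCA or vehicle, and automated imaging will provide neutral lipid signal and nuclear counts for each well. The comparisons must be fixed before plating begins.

Lipid signal arises from fatty acid supply plus whatever the stressor adds. Heavy palmitate loading can conceal TUDCA rescue entirely, so the established cocktail alone could give a false negative.

We will therefore test 0, 50, 100 and 200 µM palmitate with 25 µM oleate, designating the lowest two as primary. Each load will include fatty acids alone (F), added thapsigargin (S), and thapsigargin plus TUDCA (R). We will report the stressor's share, (S − F)/S, and, where S clearly exceeds F, the rescued fraction, (S − R)/(S − F). Conclusions will be specific to each load.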